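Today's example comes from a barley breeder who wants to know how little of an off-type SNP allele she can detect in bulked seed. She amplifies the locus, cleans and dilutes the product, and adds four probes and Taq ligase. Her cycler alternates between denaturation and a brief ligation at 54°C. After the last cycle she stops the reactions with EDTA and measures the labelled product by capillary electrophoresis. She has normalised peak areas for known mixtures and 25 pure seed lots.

Begin with the pure lots, because their scatter determines how small a signal she can believe. Calculate the mean and standard deviation of their peak areas. The mean plus three standard deviations is her detection cutoff, and the mean plus ten is her quantification cutoff. Convert both to allele frequencies using the calibration curve from the known mixtures, staying within the range where the signal has not saturated. Then check the calibration on independently prepared genomic mixtures.

Some of you will want to shorten her fluorescence read. That instinct belongs to real-time ligase chain reaction with a DNA-binding dye, where every cycle pauses at a temperature that melts unjoined probes. The ligase appears to keep making false product during that pause, so a few extra seconds can hide a rare allele.

But look at her programme. It has two steps, and fluorescence is measured in a capillary after the reaction has been stopped. There is no read hold to trim. Her pure lots already capture the background from ordinary ligation, so she can calculate her limits as planned.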